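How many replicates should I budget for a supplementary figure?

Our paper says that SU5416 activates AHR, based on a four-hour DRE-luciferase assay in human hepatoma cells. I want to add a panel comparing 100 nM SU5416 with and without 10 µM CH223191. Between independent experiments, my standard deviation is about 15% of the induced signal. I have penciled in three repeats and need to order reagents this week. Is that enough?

Three repeats would suit a nearly complete block, but you should expect the combination to read close to SU5416 alone. CH223191 inhibits some ligands much better than others, and SU5416 largely escapes it in this kind of assay. SU5416 is also potent enough that 100 nM may saturate the receptor, so a hundredfold excess guarantees little.

For budgeting, guess that 80 to 100% of the induction remains. At 80% power and 5% significance, each group needs roughly 16 × (SD / difference)² independent replicates. With your SD, a 20-point drop needs about 9, and a 10-point drop needs about 36. Even then, a small drop would be weak support for your claim. I would spend the money this way.

1. Confirm your timing and dose with a time course and concentration series. Don't switch to overnight treatment, because the response can be gone by 24 hours.
2. Vary CH223191 while holding SU5416 constant, and do the same against 1 nM TCDD. If TCDD isn't inhibited, fix the assay first.
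3. Run SU5416 curves, including doses below the EC50, with and without 10 µM antagonist. A block confined to low doses suggests that higher doses outcompete it. Little movement throughout, with TCDD blocked, points to ligand selectivity.
4. Report retention as (combination − antagonist alone) / (agonist alone − vehicle). If you stay with three repeats, give a confidence interval and avoid claiming no inhibition.
5. If the block is weak, build the figure around AHR-deficient cells versus wild-type or rescued cells. Back it up with ARNT-deficient cells or a competitive binding assay. SU5416 needs AHR and ARNT even when it resists the antagonist.

Published support for this resistance is narrow, and other labs' findings vary. Run steps 2 and 3 as a small pilot before placing the full order.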